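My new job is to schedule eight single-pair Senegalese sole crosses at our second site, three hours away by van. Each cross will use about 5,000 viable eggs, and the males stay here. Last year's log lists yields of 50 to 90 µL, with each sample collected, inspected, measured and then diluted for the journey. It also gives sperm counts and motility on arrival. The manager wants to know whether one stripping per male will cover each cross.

The answer depends on how many sperm still swim on arrival, and I can influence that most at the tank. Last year's samples sat undiluted during inspection, almost certainly with urine in them. Even minutes of that exposure leave sperm less motile and less able to survive storage, so the log may be too pessimistic.

I will start each syringe with 200 µL of modified Leibovitz extender at the nozzle and pull the drops into it as they emerge, urine and all, mixing gently. The increase in volume tells me the yield. Then I will make the extender up to four times the yield and ship at 4°C without delay.

My provisional target is 1,600 motile sperm per viable egg, or eight million per cross. At the other site I will retest each tube and multiply its volume by its concentration and motile fraction. One stripping is enough if that product clears the target. The target is thinly supported, and better motility does not guarantee better fertilisation, so I will run one cross before promising all eight.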